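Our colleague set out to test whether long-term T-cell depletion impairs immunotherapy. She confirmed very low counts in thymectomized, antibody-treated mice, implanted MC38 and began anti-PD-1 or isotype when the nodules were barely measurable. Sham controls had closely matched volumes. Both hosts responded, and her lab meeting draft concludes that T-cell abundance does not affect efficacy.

The nodules were barely measurable at dosing, which limits her conclusion. Residual T cells remain functional and can handle such small immunogenic tumors, however well volumes are matched.

She should repeat the four arms at several starting sizes, including 100–200 mm³. Experience with larger MC38 is inconsistent across laboratories, so antibody alone might separate her hosts.

If even shams stop responding, she should grow thigh tumors to 100–150 mm³, randomize, and give every arm 12 Gy locally with 4 mg/kg intraperitoneal cisplatin. Anti-PD-1 or isotype follows two, five and eight days later, at 10 mg/kg intraperitoneally. Antigen release probably makes T-cell expansion the constraint, allowing shams to benefit while severely depleted mice gain nothing. The relevant test is host × treatment × time in a mixed model of log volume.

This approach has a narrow evidence base. She should first verify that her shams show temporary control from chemoradiotherapy and extra benefit from blockade. For now, her draft can say only that very small tumors responded despite depletion.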